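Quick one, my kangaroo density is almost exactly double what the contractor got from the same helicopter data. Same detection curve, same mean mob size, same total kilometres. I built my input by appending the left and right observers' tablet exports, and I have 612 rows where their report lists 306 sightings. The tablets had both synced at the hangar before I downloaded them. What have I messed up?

You have almost certainly loaded every sighting twice. The sync will have left both observers' records on each tablet, so appending the exports turned 306 into 612. That doubles the encounter rate and density while leaving the detection curve and mean mob size unchanged.

- To confirm it, open either export. It should have 306 rows covering both sides of the helicopter.
- If the two files match, rerun with just one. Otherwise, remove duplicates by record ID, or by time, side, distance and mob size together, ignoring any tablet or export fields.
- Leave the kilometres as they are, and refit instead of halving your answer, because the duplicates also overstate the curve's precision and distort AIC.

Your density should then match the contractor's.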